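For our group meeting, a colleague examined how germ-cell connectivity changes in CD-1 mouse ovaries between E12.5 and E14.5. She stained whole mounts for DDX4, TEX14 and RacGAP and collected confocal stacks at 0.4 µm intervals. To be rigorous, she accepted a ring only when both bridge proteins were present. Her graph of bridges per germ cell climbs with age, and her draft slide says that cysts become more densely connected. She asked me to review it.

Demanding two markers is the usual safeguard against false positives, but here it rejects immature bridges. TEX14 is added gradually to bridges that already carry RacGAP. Expect it on about half at E12.5 and about 90% at E14.5, enough to nearly double her count with connectivity unchanged.

She can rescore her existing stacks. With TEX14 switched off, she should mark each RacGAP ring or side-view bar between two germ cells, checking neighboring planes to exclude ordinary midbodies and remnants. That gives B. She should then switch TEX14 on and count the marked bridges with partial or complete labeling, giving T. With N germ cells in the same volume, each ovary yields B/N for abundance and T/B for maturity. Her current graph shows the product of the two.

If B/N holds steady while T/B climbs, the slide should say that bridges mature. Her own T/B values should take precedence over my rough figures, which have limited support. She should also note that staining cannot prove that every RacGAP-only ring is open.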